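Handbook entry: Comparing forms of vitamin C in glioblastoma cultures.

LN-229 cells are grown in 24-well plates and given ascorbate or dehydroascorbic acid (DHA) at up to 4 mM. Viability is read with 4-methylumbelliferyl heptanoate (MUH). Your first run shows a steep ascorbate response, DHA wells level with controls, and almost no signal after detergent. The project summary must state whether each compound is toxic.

The flat DHA result rests entirely on esterase activity, which can stay level even when a well holds only about half the control's cell protein. The detergent and ascorbate responses cannot exclude this.

1. Prepare separate 24- and 48-hour plates, since the effect may become clearer later. Keep controls within the assays' linear ranges.
2. Read MUH, then immediately wash twice with cold PBS and fix in 10% trichloroacetic acid for 30 minutes at 4 °C. This preserves the same cells for protein measurement.
3. Rinse four times with water, dry, and stain for 20 minutes with 0.4% sulforhodamine B (SRB) in 1% acetic acid. Rinse with 1% acetic acid to remove unbound dye.
4. Dry, dissolve in 10 mM Tris base, and read absorbance at 520 minus 620 nm. Express both assays as blank-corrected percentages of control so they can be compared.
5. Count parallel wells to confirm cell number. If SRB and counts fall, call DHA active despite MUH, and report both assays.
6. Use a dead-cell stain before claiming killing, because slower growth also leaves fewer cells.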